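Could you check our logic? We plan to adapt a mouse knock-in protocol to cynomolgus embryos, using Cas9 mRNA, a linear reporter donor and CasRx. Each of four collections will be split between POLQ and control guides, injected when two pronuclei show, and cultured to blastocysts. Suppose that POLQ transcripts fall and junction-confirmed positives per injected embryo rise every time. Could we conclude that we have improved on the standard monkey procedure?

When a protocol changes species, I look for timing that has travelled with it. One animal's best stage can be a poor one in another, and an apparent improvement may then only recover lost ground. The late 2-cell injection that helps mice is such a case: cynomolgus zygotes appear to do much better than 2-cell embryos, and 4-cell embryos do worst, for unknown reasons.

That handicap requires injecting after cleavage, however. Your embryos will still show two pronuclei, so both groups are zygotes and your control is already at the preferred stage.

So yes, provided that CasRx with control guides does not itself lower yield, you could conclude that transient POLQ knockdown improves on ordinary zygote injection at this locus in cultured embryos. Run it as planned, and report the differences within collections.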